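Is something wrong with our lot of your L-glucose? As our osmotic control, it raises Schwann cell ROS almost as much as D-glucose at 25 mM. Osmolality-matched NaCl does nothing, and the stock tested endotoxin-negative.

Probably not, as pure L-glucose can do this. Cells barely take it up or metabolize it, but it is a reducing sugar with the same chemical reactivity as D-glucose. Both glycate proteins and autoxidize in the presence of trace metals, generating peroxide that can enter cells. Your NaCl result argues against osmolality but doesn't test that chemistry.

The quickest check is to incubate medium without cells, alone and with matched L-glucose, D-glucose or mannitol, for your usual exposure time. Measure peroxide with Amplex Red, with and without catalase, and run your usual probe alongside (hydrolyzed first, if it is DCFH-DA). Similar catalase-sensitive signals from both glucoses, with mannitol at baseline, point to sugar chemistry. Use pyruvate-free medium, since pyruvate scavenges peroxide.

On cells, try mannitol as the osmotic control, since it is nonreducing, and see whether added catalase removes the L-glucose response. If so, part of your D-glucose signal may also arise outside the cells. Make stocks fresh and filter them, because autoclaving creates reactive breakdown products.

If fresh L-glucose gives much more peroxide than D-glucose, or the cell response remains unexplained, an impurity is worth pursuing. Compare a second lot and send us the lot number and results.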